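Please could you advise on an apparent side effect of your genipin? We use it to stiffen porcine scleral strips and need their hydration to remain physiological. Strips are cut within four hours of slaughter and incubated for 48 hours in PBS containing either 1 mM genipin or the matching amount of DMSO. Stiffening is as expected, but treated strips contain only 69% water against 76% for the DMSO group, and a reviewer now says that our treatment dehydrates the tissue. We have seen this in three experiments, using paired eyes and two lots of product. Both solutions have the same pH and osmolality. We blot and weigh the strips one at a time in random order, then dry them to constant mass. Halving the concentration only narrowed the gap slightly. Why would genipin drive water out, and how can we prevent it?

Most likely your controls are swelling and genipin is limiting it. Fresh sclera is roughly 68 to 72% water, so your treated strips look physiological. Cut sclera takes up water in PBS, and crosslinking restrains that uptake. Half the dose may still crosslink enough over 48 hours to do so.

To check, I would run the following:

- Measure water content in strips straight after dissection, without rinsing, alongside both incubated groups.
- Weigh each incubated strip at 0, 4, 24 and 48 hours. Controls should gain weight while treated strips finish near their starting weight.
- Report water per dry mass. Your values are about 2.2 and 3.2 g/g, a gap too large to attribute plausibly to the mass of bound genipin.

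If fresh and treated strips match, there is no dehydration to prevent, and that comparison answers your reviewer. If fresh strips are clearly wetter, shorten the incubation and recheck stiffness.

Because hydration itself affects stiffness, it is also worth testing both groups at matched water content. Equilibrate them in PBS with high molecular weight dextran, trying about 2 to 10% to find the concentration that returns each group to its fresh weight.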